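# Measure composition before assigning activity to a purified heterodimer

When you purify a weak heterodimer, AB, whose subunit A also forms a stable homodimer, complementary coiled coils, an affinity step for each subunit and gel filtration do not guarantee a single species. With EGF-bound, kinase-deleted EGFR/HER2 prepared this way in detergent, EGFR homodimers can make up about half the dimer particles in cryo-EM. Treating a mixed preparation as pure would credit any homodimer activity to the heterodimer.

Without tethering, the EGF-induced EGFR homodimer is much more stable than the heterodimer, which probably contributes to the mixture. Particle counts need not match the solution ratio, since freezing and particle selection could enrich homodimers, so check the pool you will assay.

Pass a sample over excess resin that captures only B, alongside blank resin, and blot the unbound material for both subunits. If A disappears with B but passes through blank resin, little separate homodimer is present. If B is fully removed and substantial A remains, use gel filtration to distinguish homodimer from free A. Either could also arise from AB dissociating during capture.

To quantify the mixture, measure the molar ratio R of A to B by quantitative mass spectrometry. If only AA and AB are present, the heterodimer fraction is f = 2/(R + 1). Measure AA activity under matched conditions. If the species contribute independently, heterodimer activity is k_AB = [k_obs − (1 − f) × k_AA]/f, with all rates expressed per dimer.

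To separate the ligand-induced EGFR and EGFR/HER2 dimers' contributions in pull-downs and cell assays, replace EGFR's dimerization arm, residues 266–281 counting the signal peptide, with a glycine–serine linker. This works because the homodimer needs that arm, while the heterodimer needs only HER2's. EGFR self-association in pull-downs and EGF-induced EGFR phosphorylation in transfected EGFR-knockout SUM159 cells fall strongly, though not necessarily to zero, while HER2 binding and phosphorylation persist. Replace HER2's arm, residues 270–285, as a negative control. If your purified pool is mixed, EGFR arm replacement is the first thing to try, but recheck composition afterward.

Don't assume that the same proportions carry over to kinase-containing constructs, other ligands or other protein pairs.

Tethering and tandem purification remain sufficient for a structure when classification separates the species. A doubly purified dimer peak can be read as heterodimer when neither tagged subunit self-associates under your conditions, and a controlled pull-down shows association even with homodimer present.

When a subunit does self-associate, assign bulk activity to the heterodimer only after excluding or correcting for homodimer. Until then, report it as the activity of the preparation.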